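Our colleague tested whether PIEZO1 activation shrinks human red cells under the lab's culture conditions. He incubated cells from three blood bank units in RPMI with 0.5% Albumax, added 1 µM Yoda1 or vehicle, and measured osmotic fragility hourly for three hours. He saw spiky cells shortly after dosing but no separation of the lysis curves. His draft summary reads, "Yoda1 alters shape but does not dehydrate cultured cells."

The experiment ended too soon to support that sentence. Three hours of matching curves is what this dose normally gives in RPMI/Albumax, where dehydration takes roughly twice that long to become detectable. Shape responds within minutes and says little about when water leaves.

The essential revision is to add 6- and 24-hour samples, retaining early ones at 0.5 and 3 hours and a vehicle control from the same unit throughout. He should also expose cells to 1 µM for half an hour in buffered saline with 2 mM calcium. A prompt shift there, with none yet in RPMI, would show that the medium is responsible for the lag. It would not single out calcium, because protein and other ingredients differ too.

He should report the treated-minus-vehicle difference in half-lysis tonicity at each time, and back up negative values with wet and dry pellet weights. Support for the six-hour estimate is modest, so his stored cells need their own time course. For now, he can claim only that no dehydration was detected by three hours.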